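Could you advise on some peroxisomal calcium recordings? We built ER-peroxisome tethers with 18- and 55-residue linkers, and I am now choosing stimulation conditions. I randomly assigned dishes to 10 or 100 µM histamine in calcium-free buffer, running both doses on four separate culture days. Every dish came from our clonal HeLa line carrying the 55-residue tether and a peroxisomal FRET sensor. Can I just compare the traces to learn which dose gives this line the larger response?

You can. Extra controls become necessary when the groups carry different linkers. One linker may reach peroxisomes more efficiently or draw them toward the nucleus, which confounds spacing even at equal expression. Native ACBD5 may also mask a difference between constructs, so you would examine them with and without it.

All your dishes share one clone and one tether, and you randomized the doses. Targeting, starting position and native contacts should therefore be alike in both groups. Anything histamine changes afterward belongs to the dose effect you want.

My plan would be the standard one. Calculate each cell's background-corrected ratio, then take its resting value, its maximum after histamine and the difference between them. Average these by dose within each culture day. Subtract the low-dose mean from the high-dose mean for each day, and run a paired t-test with the four days as replicates. Show all four differences and the confidence interval. You need no knockdown or localization matching to choose a dose for this line.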